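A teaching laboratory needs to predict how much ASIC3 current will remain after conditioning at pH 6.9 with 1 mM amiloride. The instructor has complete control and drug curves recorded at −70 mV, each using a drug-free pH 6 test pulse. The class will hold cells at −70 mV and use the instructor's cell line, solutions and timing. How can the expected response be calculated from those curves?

The test peak is proportional to the fraction A of channels that escaped desensitization. Approximate the ratio of desensitized to available channels as a power of proton concentration:

(1 − A)/A = ([H⁺]/[H⁺]50)^n.

Substituting [H⁺] = 10^(−pH) and rearranging gives

A = 1/[1 + 10^(n(pH50 − pH))].

Bound amiloride lowers pH50 and flattens the curve, so both fitted parameters reflect drug occupancy. They transfer to another experiment when the conditions governing occupancy and gating stay the same.

That requirement fails when negative-voltage curves are used at positive voltage. The charged blocker tends to leave the pore, and the midpoint shift almost disappears, although other gating effects survive. Here, instructor and class both work at −70 mV. Whatever voltage contributes is already included in the curves, and direct interpolation is correct.

Normalize each test peak to the response after pH 8. Fit the control and drug curves separately with n free, then evaluate each at pH 6.9. Multiplying by a cell's reference peak gives its predicted current. Have students record their own controls as usual, since the shift varies between sets of recordings.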